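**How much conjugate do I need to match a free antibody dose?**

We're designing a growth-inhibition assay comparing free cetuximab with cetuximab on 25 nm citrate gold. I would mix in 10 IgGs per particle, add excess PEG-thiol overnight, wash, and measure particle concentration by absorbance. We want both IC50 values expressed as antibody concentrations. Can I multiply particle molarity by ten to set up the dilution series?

**Best answer:** Base your doses on antibody measured on the finished gold, and use a sulfur-terminated PEG linker unless adsorption passes a binding test. Your procedure can leave cetuximab undetectable, making an IC50 calculated from input meaningless. Even with the linker, expect about five of your ten IgGs to remain.

Labs disagree on how well adsorption holds up, so split a trial batch between PEG-thiol and Tween-20. Wash each and compare it with antibody-free particles on an EGFR dot blot. If both bind well, your attachment method can stay. If the backfilled sample fails, treat cetuximab with 2.5 equivalents of 5 kDa OPSS-PEG-SVA in HEPES-buffered saline, pH 8.6, overnight at 4 °C. Incubate it with bare gold for two hours at 4 °C before backfilling and washing.

Particle molarity is absorbance at 450 nm divided by 1.1 × 10⁹ M⁻¹ cm⁻¹ and the path length. Strip a known amount with DTT, heat in SDS at 95 °C for 15 minutes, and pellet the gold. Quantify the supernatant by SDS-PAGE against unmodified and PEGylated standards. Divide moles of antibody by moles of particles, and use that multiplier for your dilution series.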